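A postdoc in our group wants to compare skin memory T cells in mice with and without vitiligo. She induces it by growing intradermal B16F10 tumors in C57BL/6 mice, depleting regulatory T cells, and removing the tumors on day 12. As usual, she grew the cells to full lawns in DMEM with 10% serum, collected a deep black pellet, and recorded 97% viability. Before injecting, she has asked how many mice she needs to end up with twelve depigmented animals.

Her mouse number depends on the induction rate, and these cells are likely to lower it. B16F10 grown to confluence turns black and dendritic and yields smaller or missing tumors, with poorer vitiligo afterward. High viability shows only that the cells are alive.

She should first discard the culture and recover another vial. After an initial split at 50–60% confluence, she should carry it for three to five passages without ever reaching 80%. Pale pellets, from gray to white, are the ones to keep, and a black pellet at any spin calls for another thaw.

She can then estimate the number as 12 / (q × p), where q is the fraction of mice with qualifying tumors and p is the fraction of those that depigment, and add a margin for chance. With 2 × 10^5 viable cells and a preset day 4 cutoff of 2 mm, q should exceed 0.9.

The link with color comes from one laboratory and gives no correction factor for dark cells. She should estimate p in a pilot with properly maintained cells, logging pellet color and tumor size.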